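Calcium imaging with blockers is used to trace the source of a neuron's calcium signal. Two blockers may both point to internal stores while substantial entry from outside goes unseen, probably because both are assessed in cell bodies and the entry channels cluster on branches.

Binding assays are used to choose inert control sugars. A sugar may fail both to bind a protein while tethered and to displace its usual ligand, yet bind freely in another pocket that neither assay can probe. Each pair of tests agrees by overlooking the same thing.

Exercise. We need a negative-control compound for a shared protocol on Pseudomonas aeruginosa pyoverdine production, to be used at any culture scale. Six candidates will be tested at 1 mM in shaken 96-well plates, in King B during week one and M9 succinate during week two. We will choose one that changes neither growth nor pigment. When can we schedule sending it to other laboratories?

Solution. The schedule counts two rounds under a common constraint as independent checks, although anything that the constraint hides will survive both. The weeks match the paired assays, the well restricts our view as the cell body does, and the chosen compound could be the supposedly inert sugar. Wells can mask inhibition, probably through poor aeration. Anyone using an inhibitory control in flasks would then underestimate other compounds' inhibition.

Schedule dispatch after a flask round, because inactivity in two media may still depend on the vessel. How often it does is unknown, so carry all apparent negatives forward. Test them at 1 mM in flasks filled to one-tenth, shaken at about 180 rpm, beside plates with the same inoculum and medium. Allow time for three biological replicates, with solvent controls in each format. Send a candidate only when its density-corrected ratio to control stays near one, with narrow intervals, in both vessels, and state those conditions in the protocol.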